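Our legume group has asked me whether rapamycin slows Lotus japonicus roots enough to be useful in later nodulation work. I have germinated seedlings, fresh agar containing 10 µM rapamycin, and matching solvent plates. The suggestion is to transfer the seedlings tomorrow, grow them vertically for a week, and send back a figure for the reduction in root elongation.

A week's elongation could make a brief, real effect look negligible. In Arabidopsis, rapamycin's effect on agar can wear off within two days, with precipitation a possible cause. That evidence is thin, so I should check Lotus directly. Starting at transfer, I will ink each tip's position every 24 hours and divide mean treated growth in each interval by mean solvent growth in that same interval. If this fraction recovers towards 1, I will report the early inhibition and how long it lasted. If it stays steadily low, the weekly figure will serve.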